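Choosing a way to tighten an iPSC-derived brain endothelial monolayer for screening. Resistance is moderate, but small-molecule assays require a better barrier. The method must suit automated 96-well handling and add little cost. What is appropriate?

Use 10 µM all-trans retinoic acid, if it isn't already in your protocol. It often raises resistance severalfold, costs very little and needs only a medium addition.

1. Prepare a 10 mM stock in DMSO and store single-use aliquots in the dark at minus 80 °C.
2. Add it at 1:1,000 for the two days of endothelial expansion and the first day on collagen IV/fibronectin-coated filters.
3. Include 10 µM Y-27632 at seeding, whether the cells are fresh or thawed. It helps them attach and spread, which can raise resistance substantially. Check the gain in your line against a few wells without it.
4. Remove Y-27632, retinoic acid and bFGF 24 hours after seeding, and assay around 48 hours, when resistance usually peaks.
5. Validate one plate against vehicle controls, aiming for over 1,000 Ω·cm² and Lucifer yellow permeability below about 1 × 10⁻⁶ cm/s.

If you already use retinoic acid and Y-27632, try replacing serum with B-27 at 1:200, which often improves both tightness and consistency. Hydrocortisone at about 0.5 µM is another cheap option, though its benefit in iPSC models is less reliable. Astrocyte or pericyte co-culture is worth the extra handling mainly when you need their signalling in the screen.

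Set the robot to dispense slowly against the wall and leave a little liquid when aspirating, since rough medium changes can undo the gain.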